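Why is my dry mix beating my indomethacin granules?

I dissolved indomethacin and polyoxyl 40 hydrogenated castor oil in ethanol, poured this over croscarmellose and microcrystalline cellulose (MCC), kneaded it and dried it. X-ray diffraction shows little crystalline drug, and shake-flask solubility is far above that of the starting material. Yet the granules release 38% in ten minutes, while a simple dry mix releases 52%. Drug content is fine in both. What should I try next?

Solubility and drug crystallinity do not fix how quickly a drug leaves a granule. The way the excipients were processed matters too. MCC that dries in contact with a drug solution sometimes speeds release and sometimes slows it, and your numbers make slowing worth testing.

The most useful change is to **add the MCC after drying**. If that is the trouble, you might get around double the early release. Piling on surfactant may leave you where you are.

1. Per part of drug, use 0.25–0.75 parts of your surfactant and just enough ethanol to dissolve both.
2. Work this into about 2.5 parts croscarmellose, with no other solid present.
3. Leave it at 40 °C for a day, then sieve to around 0.3–0.85 mm.
4. Mix in dry MCC until it flows. Your target is a Carr's index of roughly 20% or lower, where the index is 100 × (tapped density − bulk density) / tapped density. You may need about ten parts.
5. Run triplicate dissolution against your dry mix and a batch of identical composition dried with the MCC. Match the granule sieve fraction, or size could explain any difference.
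6. Use the early time points to choose the route and then the surfactant amount.

If the two wet-processed batches have similar solubility but different speeds, a matrix effect is possible. Electron microscopy may show aggregates in the slower one. You can also look for increased cellulose crystallinity using 100 × (I22.5 − I18) / I22.5, from intensities at those 2θ angles with a copper source. Neither sign is a proven cause.

Don't skip step 5, because this recipe is supported only for ezetimibe and different labs see different rankings. Yours could shift with finer granules, less MCC, a soluble filler or a medium without surfactant. Any improvement in absorption may also be modest.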